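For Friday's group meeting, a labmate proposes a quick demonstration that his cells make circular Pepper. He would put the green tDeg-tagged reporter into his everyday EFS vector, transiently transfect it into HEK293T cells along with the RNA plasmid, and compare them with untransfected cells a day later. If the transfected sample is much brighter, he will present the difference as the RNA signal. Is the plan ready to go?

The usual approach trusts the degron to remove all unbound reporter, and under EFS it does not. In transiently transfected HEK293T cells, this reporter is bright without Pepper, and adding the RNA only about doubles its fluorescence. His untransfected control would hide that, because it lacks the reporter too. UbC gives a nearly dark background and roughly tenfold activation. He should reclone the reporter under UbC, transfect it with and without Pepper in triplicate, and present mean fluorescence with Pepper divided by mean fluorescence with the reporter alone.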